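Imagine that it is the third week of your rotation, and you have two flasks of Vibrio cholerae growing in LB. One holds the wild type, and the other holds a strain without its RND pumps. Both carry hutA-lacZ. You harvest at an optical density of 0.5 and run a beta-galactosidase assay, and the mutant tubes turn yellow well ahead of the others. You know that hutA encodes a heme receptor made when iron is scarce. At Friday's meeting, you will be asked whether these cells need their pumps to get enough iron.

What can you say on Friday? You can say that hutA expression is up, that iron status is still unknown, and that your leading suspect is envelope stress. Fur does repress hutA, but Cpx strongly induces it. Without the pumps, Cpx is active even in LB, apparently because the cells retain their own siderophore, vibriobactin.

Some of you want to add iron and watch the color fade. Think about what each explanation predicts. If the cells are starved, iron lowers the signal. If they are stressed, iron turns off Cpx, presumably by stopping vibriobactin production, and again lowers the signal. Deleting the synthesis gene vibF quiets Cpx as well.

So spend your effort where the predictions differ. Assay irgA, tonB1 and vibF beside hutA, under the same conditions, and work out mutant over wild type for each. Starvation should raise the whole set. Here you should expect the other three ratios to sit near one. Include cpxP so that you can see Cpx activity.

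Now comes the decisive move. Delete cpxR from both strains and repeat any elevated reporter in all four. If Cpx is responsible, essentially the whole hutA excess goes away while the wild-type baseline holds. If several targets stay up, you have a case for Fur derepression.

Next, prove that your reporters work. Give about 130 µM dipyridyl for an hour, with and without equimolar iron. Treat the cpxR deletions too, since a chelator can provoke Cpx. Then grow the strains in low and supplemented iron, with and without vibriobactin synthesis. If losing the siderophore cures a growth defect, suspect that it was harming the cells.

A flat panel plus CpxR dependence lets you say, "There is no evidence of iron limitation in LB." You have not excluded starvation elsewhere or local iron loss from respiratory proteins. And because this picture comes from one background, run the controls in yours.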